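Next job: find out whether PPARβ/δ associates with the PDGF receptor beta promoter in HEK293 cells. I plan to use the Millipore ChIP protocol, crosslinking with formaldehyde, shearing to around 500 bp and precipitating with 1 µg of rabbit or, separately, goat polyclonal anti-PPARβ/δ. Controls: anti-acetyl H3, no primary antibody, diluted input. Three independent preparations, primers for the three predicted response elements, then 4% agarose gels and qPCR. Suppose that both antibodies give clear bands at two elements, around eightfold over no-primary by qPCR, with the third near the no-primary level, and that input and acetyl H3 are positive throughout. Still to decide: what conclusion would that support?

That result would support the conclusion that PPARβ/δ associates with the PDGF receptor beta promoter in HEK293 cells, at or near two of the three predicted response elements, with no detectable association at the third under these conditions.

The alternative to consider is that the antibodies simply bring down chromatin nonspecifically. A no-primary control measures what sticks to the beads, but it does not cover what sticks to immunoglobulin, and endpoint PCR can make a band from very little carryover. If that were the explanation, however, all three elements should be enriched over no-primary. The third stays near background in the very same precipitates, so it serves as an internal negative control. Its positive input and acetyl H3 signals show that the primers work and that this stretch of chromatin is present and can be recovered. The positive acetyl H3 signal also argues against the other two sites appearing merely because they alone lie in active chromatin.

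The two antibodies strengthen the case. Rabbit and goat polyclonals are unlikely to share an unrelated reactivity that selects the same two sites. Roughly eightfold enrichment by qPCR, across three independent preparations, is also well beyond ordinary variation in the assay. Nonspecific recovery is therefore a poor explanation for this pattern, and adding a normal IgG control would be unlikely to alter the conclusion.

The wording should match what ChIP measures. Fragments of around 500 bp place the protein within a few hundred bases of each amplicon, and formaldehyde captures both direct DNA binding and association through partner proteins. Effects on transcription are a separate question.

I can run the experiment as planned, show percent input for each element and antibody, and report this outcome as PPARβ/δ occupancy of the promoter in the regions containing those two elements.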